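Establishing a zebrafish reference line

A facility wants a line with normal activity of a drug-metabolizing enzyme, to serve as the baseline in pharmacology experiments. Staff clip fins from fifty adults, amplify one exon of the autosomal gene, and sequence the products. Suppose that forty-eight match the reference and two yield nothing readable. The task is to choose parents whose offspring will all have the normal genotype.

Reporting forty-eight normal homozygotes could misclassify about a third of the tank. A chromosome lacking a primer site yields no product, so heterozygotes appear normal and homozygotes appear to be technical failures. Laboratory stocks can hold such alleles unnoticed, as with a period deletion in white-eyed crickets that imitates an engineered knockout.

Begin by retesting the two failures at the target, an adjacent exon, and an unlinked locus. Persistent target failure in otherwise amplifiable DNA suggests a deletion, which should be mapped and confirmed by sequencing across it. Under random mating, homozygotes occur at q² and carriers at 2q(1−q). If both fish are homozygotes, q = √0.04 = 0.2, and the expected carrier fraction is 32%. Even a sample without failures would not clear the stock.

The essential requirement is therefore evidence of two copies in each parent. Run a validated quantitative PCR against a single-copy autosomal reference, expecting a ratio near 1 for intact fish and 0.5 for carriers. Spawn cleared fish in single pairs, and retest their offspring before mixing clutches.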